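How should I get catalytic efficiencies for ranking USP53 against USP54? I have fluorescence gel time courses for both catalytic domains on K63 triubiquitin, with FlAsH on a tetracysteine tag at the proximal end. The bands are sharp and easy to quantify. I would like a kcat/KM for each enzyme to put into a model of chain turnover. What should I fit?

**Best answer:** Replace the substrate before fitting anything. FlAsH impairs USP54, so your model would inherit an underestimate, and the ratio between the enzymes could be wrong. No correction factor is established, and you cannot assume that both enzymes are affected equally. Remake the chains with TAMRA–maleimide.

1. Prepare an acceptor ubiquitin with a short, single-cysteine tail in place of its last glycine. This confines it to the proximal position.
2. Incubate 180 µM K63 diubiquitin with a tenfold excess of acceptor, E1, UBE2N/UBE2V1 and Mg-ATP at 37 °C. When the diubiquitin is used up, purify the trimer by cation exchange.
3. Add 1.1 equivalents of TAMRA–maleimide in PBS with 1 mM TCEP for one hour at room temperature. Quench with 5 mM DTT, dialyze, and run size exclusion.
4. Choose each enzyme's concentration on unlabeled chains, since adding enzyme to speed up a labeled reaction can conceal interference. Start near 300 nM USP54 or 3 µM USP53, with 3 µM substrate in PBS and 5 mM DTT at room temperature.
5. Digest labeled and unlabeled chains identically for 1 to 60 minutes and compare them by Coomassie. If the labeled ones lag, locate the cause using tagged chains without dye and unlabeled chains plus free dye.
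6. Once they agree, follow fluorescence polarization with 50 nM TAMRA substrate across roughly 0.06–4 µM enzyme.
7. Fit each trace to an exponential to obtain k_obs, and plot that against enzyme concentration. The slope of the linear region estimates kcat/KM.

Those slopes are the numbers for your model, because a gel series at one enzyme concentration gives only an apparent rate. While you rebuild, unlabeled chains will give you a rough ranking.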